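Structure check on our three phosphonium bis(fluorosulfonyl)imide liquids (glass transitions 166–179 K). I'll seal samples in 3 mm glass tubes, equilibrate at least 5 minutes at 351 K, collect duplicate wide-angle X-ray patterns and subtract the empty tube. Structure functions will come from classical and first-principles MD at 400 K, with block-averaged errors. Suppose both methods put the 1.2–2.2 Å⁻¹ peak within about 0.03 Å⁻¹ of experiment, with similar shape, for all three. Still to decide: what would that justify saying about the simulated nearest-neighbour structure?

The simulations are 49 K hotter than the measurement, so thermal expansion deserves an estimate. A typical ionic liquid expands by roughly 6 × 10⁻⁴ per kelvin, giving about 3% in volume and 1% in distance. A peak near 1.5 Å⁻¹ would move down by roughly 0.015 Å⁻¹ and broaden slightly. That is within the stated agreement and far smaller than the peak width. Both temperatures are more than 170 K above the glass transitions, so the same fluid regime is being compared, and five minutes is ample for a 3 mm tube to equilibrate. The mismatch would matter for ranking the methods on differences of about 0.01 Å⁻¹, but it cannot conceal a large packing error.

The other risk is reading too much into one peak. It sums many atom-pair correlations, weighted toward electron-rich atoms such as sulfur and phosphorus, so different local arrangements can give similar profiles. Compensating errors large enough to disguise the wrong overall spacing in three liquids and two methods are unlikely, but differences in orientation or tail conformation could easily remain hidden.

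The result would justify saying that both methods reproduce the average nearest-neighbour packing of all three liquids, as seen by X-rays. The characteristic spacing, roughly 4 Å from 2π/q, would agree to about 2%, or roughly 0.1 Å. The statement should give both temperatures, and should not extend to specific contacts, coordination numbers, longer-range order or the superiority of either method.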